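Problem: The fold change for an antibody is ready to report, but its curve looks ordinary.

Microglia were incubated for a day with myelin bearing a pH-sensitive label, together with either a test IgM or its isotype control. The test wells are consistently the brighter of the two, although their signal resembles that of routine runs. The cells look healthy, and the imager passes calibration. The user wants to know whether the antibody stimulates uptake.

A quick report of stimulation could credit the test antibody with a gap that the control created. Nonbinding IgM can reduce the 24-hour signal, and a 20% reduction would give an inert antibody an apparent 1.25-fold effect.

**Action:** Repeat with vehicle (V), isotype (C) and test (T) on each plate, all with cells and myelin. Use equal antibody doses, matched preservative-free buffers and 0.5% serum without heat inactivation. Integrate the background-subtracted fluorescence over 24 hours. Form T/V, C/V and T/C in each of at least three independent runs, and report each with an interval derived from its log ratios.

**Interpretation:** Stimulation requires a T/V interval entirely above 1. Specificity additionally requires the same of T/C. When only T/C qualifies and C/V is low, suspect suppression by the control.

**Follow-up:** Evidence for this behaviour comes from a single laboratory and control reagent, so check a second nonbinding IgM. Remeasure C/V whenever the readout or duration changes, because an early lysate can miss suppression that appears in later fluorescence.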